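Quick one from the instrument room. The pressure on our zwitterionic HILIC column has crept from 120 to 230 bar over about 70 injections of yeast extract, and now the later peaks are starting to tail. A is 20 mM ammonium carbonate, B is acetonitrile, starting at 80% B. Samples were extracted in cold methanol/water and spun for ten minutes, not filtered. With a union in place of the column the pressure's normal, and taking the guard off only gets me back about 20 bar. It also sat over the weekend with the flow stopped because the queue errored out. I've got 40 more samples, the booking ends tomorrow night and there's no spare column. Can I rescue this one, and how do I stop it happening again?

Probably. Yeast debris or protein on the inlet frit is likeliest, with precipitated buffer second.

Remove the guard and, if the manufacturer permits, backflush to waste at quarter flow (otherwise flush forwards). Use 10 column volumes of 50% acetonitrile, 20 of water, then 10 of 50% again. Watch the pressure limit, only 200 bar for ZIC-pHILIC. Fit a fresh guard, re-equilibrate for 20 volumes and check a QC.

If it still tails, try 20 volumes of 0.5 M ammonium acetate, with water before and after. Failing that, freeze the samples and rebook.

Meanwhile, bring extracts to 80% acetonitrile, chill, spin at 16,000 g and filter at 0.2 µm, so anything insoluble drops out before injection. Extend each run's aqueous wash, run QCs every ten samples, and flush out buffer after any stoppage.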